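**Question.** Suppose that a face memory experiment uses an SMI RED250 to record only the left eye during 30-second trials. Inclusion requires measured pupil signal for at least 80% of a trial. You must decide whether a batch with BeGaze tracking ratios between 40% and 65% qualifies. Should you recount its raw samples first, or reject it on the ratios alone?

**Model answer.** A summary figure is standing in for a direct count, which can mislead when some empty time goes uncharged. SMI's ratio doesn't charge for blinks, and long dropouts can receive that label, apparently without limit. A high ratio therefore cannot prove that a trial is good.

That error changes a decision only by lifting a deficient trial over the threshold. These trials fall short even with the benefit of it. They may well contain mislabelled dropouts, but finding those would only lower their coverage further, and none could reach 80%. Reject the batch on the ratios alone.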